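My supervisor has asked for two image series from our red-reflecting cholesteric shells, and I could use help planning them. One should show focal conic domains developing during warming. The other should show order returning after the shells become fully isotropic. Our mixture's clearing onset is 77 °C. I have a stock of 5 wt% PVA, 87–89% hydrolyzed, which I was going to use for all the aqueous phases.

Make two batches, because these thermal histories need different stabilizers.

The cooling series needs the bigger change. Shells in your stock may reach the isotropic phase safely, then break within seconds when order returns. Use 5 wt% PVA of at least 98% hydrolysis in both phases, dissolved at 90–95 °C. Merely buying longer chains will not help. Expect survivors to have irregular fans.

High hydrolysis suppresses most or all of the anchoring change that produces focal conic domains, so keep your existing stock for the warming series and stay below 77 °C. Domains should begin about 1.5 K below clearing. For more room, use 1 wt% Pluronic F-127, which moves the onset to roughly 14 K below.

Rehearse each program on a few shells, approaching clearing at about 0.3 K/min and counting before and after, since the survival guidance rests on one mixture family. Have the camera running before you cool. Isolated, strongly birefringent islands signal trouble, while even brightening is encouraging. If shells break, increase hydrolysis before changing the ramp.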